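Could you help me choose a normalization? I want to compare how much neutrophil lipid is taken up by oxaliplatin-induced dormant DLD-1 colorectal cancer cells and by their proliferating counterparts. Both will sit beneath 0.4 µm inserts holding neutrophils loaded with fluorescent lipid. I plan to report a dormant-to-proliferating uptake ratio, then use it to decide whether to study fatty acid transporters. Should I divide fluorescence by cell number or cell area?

First establish that label reaches the cells, or your ratio may compare two backgrounds. Dormant colorectal cancer cells can stay dark beneath these inserts yet fluoresce in neutrophil-conditioned medium. Why is unresolved, and this qualitative result in a single pairing doesn't predict your proliferating cells. Give both populations equal volumes of one unfiltered batch for equal times, alongside the inserts. Include final-wash and probe-only controls, check neutrophil viability, and confirm with isotope-labeled fatty acid, because leaked dye or debris could pass for uptake. Then compare background-subtracted signal per cell, accounting for size, and pursue transporters only if a confirmed difference remains.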